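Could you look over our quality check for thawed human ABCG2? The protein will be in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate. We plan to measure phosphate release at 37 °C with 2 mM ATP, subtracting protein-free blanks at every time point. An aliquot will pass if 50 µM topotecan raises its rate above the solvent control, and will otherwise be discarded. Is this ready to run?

Spontaneous ATP breakdown is the usual concern, but your timed blanks cover it. What stops me is the pass rule, which requires a substrate to accelerate an enzyme that already runs without one. Adding substrate moves such an enzyme from its empty cycle to its loaded cycle. If the surroundings make the empty cycle fast enough, that move lowers the rate.

Your nanodiscs give ABCG2 a fast empty cycle, and the topotecan-loaded one falls short of it. Healthy aliquots would fail your test and go in the bin.

Reconstitution can reverse a substrate's effect: topotecan stimulates ABCG2 in liposomes but slows it in these discs, probably by delaying closure of the transporter. The discs haven't reached a top speed, because the smaller substrate estrone-3-sulfate still stimulates them.

Base the pass rule on 50 µM estrone-3-sulfate. Before judging any thawed material, run solvent alone, estrone-3-sulfate, topotecan and a known inhibitor such as Ko143 on one fresh preparation, and confirm the directions in a second reconstitution. Set your threshold from those disc measurements, and expect good aliquots to read below the solvent control with topotecan.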